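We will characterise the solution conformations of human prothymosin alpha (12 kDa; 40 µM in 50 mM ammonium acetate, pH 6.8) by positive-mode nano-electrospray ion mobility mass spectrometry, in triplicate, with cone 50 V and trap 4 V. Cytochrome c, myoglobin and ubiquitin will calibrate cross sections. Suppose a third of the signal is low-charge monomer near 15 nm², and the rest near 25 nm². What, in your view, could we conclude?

Ion mobility measures desolvated ions, so the question is whether this protein keeps its solution shape through electrospray. Prothymosin alpha is an extreme case. About half its residues are glutamate or aspartate, it has almost no hydrophobic core, and at pH 6.8 its net charge is roughly minus 40. Repulsion between those charges keeps it disordered and expanded, and 50 mM salt screens that repulsion only partly.

To appear as a positive ion, it must have nearly all those carboxylates neutralised, removing the force that expanded it. Chains that remain in a droplet as it dries acquire few charges and can collapse, while chains ejected with more charge are held open by repulsion between positive sites. One disordered ensemble can thus give two families of ions. The effect is large enough to explain the whole result: 15 nm² is about the size of folded cytochrome c, whereas this protein's solution hydrodynamic radius of roughly 3 nm is far above that of a globule of its mass. Signal fractions also depend on ionisation and transmission efficiency.

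Calibration error or activation at the 50 V cone could shift the values or proportions, but these are secondary. Calibration errors of roughly 5 to 10% would not create such a separation, and gentler voltages would not undo collapse during drying. Triplicates would reproduce it faithfully.

The supportable conclusion is that prothymosin alpha forms compact and extended gas-phase ions under these conditions, consistent with a flexible chain. It does not follow that a third of the molecules are compact in solution. That population most likely arises during electrospray, and even 25 nm² should not be taken as a solution dimension. Cross sections should be reported by charge state, and solution conformations tested in the same buffer by small-angle X-ray scattering, diffusion NMR or single-molecule FRET, with a single broad, expanded ensemble the expected outcome.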